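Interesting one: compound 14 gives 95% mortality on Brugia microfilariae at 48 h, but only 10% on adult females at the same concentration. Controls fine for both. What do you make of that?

Most likely it's real stage selectivity, which is common in filariae. Ivermectin, for instance, clears microfilariae in patients but largely spares adults. There are three explanations worth separating.

- Adults may just respond more slowly or need more compound. Run a dose-response to five to seven days, renewing drug daily.
- Large females may deplete the compound, so try one worm in 2 mL or more, with serum matched between stages.
- The target may matter less in adults, which becomes likelier if longer, higher exposure still does nothing.

Score motility and microfilarial release throughout, then finish with MTT, since surviving females may be damaged or sterilised. Include males if you can. If the 95% was scored by movement, call it immobility for now, as paralysed microfilariae may be alive. Wash some out to look for recovery, and run MTT on them too, alongside live and heat-killed controls.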